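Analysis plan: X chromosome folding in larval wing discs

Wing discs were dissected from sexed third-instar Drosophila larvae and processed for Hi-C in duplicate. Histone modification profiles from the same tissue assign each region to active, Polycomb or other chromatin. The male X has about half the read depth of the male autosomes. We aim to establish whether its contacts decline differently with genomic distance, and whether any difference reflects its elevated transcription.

Rationale. The male X differs from the autosomes in depth, activity and the absence of a paired homolog. Each needs its own control. In simulations, a chromosome deprived of its partner makes relatively more mid- and long-range contacts even though its chromatin states stay fixed, apparently because it bends more freely. A difference that survives depth matching therefore cannot be assigned directly to transcription.

Slope estimation. We will thin raw cis counts to a common coverage, mask the first two diagonals, and balance chromosomes individually at 25 kb resolution. Median contact at each distance will be fitted to log P = a + b log s across the linear range, initially 50–375 kb. The gap between the male X and autosomes will be judged against variation among autosomal arms and against the female X. It must hold in both replicates and under an alternative normalization.

Pairing control. Two self-avoiding, semiflexible copolymers will represent the X, with each 105 nm bead carrying 10 kb and a state label. Bending rigidity will be 1.5 kT, same-state contact energy −0.1 kT, and density 0.009 bp/nm³. Paired chains will begin together, with tethers on 100% of active, 75% of Polycomb and 50% of remaining beads. Unpaired chains will begin apart, untethered and otherwise identical. Each condition will receive 300 fresh trajectories, with contacts scored within 160 nm and slopes fitted as for the discs. We will not substitute paired maps stripped of inter-homolog contacts, because these omit refolding and steepen the curve.

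Interpretation. All curves will be stratified by state. Flattening shared by inactive chromatin and similar to the simulated shift will be reported as consistent with lost pairing. Additional flattening concentrated in active regions will suggest a contribution from activity.

Limitations. The predicted effect rests on a single whole-chromosome model without direct flexibility measurements. We will vary rigidity and tether fractions to check whether our conclusion depends on them.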